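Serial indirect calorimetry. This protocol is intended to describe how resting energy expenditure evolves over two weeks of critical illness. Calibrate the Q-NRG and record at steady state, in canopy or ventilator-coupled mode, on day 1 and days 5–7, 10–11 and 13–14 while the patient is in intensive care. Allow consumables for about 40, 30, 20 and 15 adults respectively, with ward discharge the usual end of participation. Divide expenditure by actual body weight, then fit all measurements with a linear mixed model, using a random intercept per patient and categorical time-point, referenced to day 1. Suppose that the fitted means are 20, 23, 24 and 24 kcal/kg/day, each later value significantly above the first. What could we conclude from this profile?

My first thought is that the patients measured late are a selected group, so could discharge alone produce the rise? If nobody changed and the 30 who remained averaged 23 kcal/kg/day, the ten who left would have had to average 11 on day 1, which is implausibly low. The mixed model also draws on changes within patients and accommodates dropout related to earlier readings. Discharge related to unmeasured changes could still bend the later estimates, but is unlikely to create the initial increase.

Next I consider the equipment. Extubation swaps the ventilator connection for a canopy, while leaks or high inspired oxygen can distort gas measurements. If half the patients switched, however, the modes would need to disagree by roughly 30% to explain a 15% rise. That is far more than I would expect from calibrated, steady-state recordings. Withdrawal of sedation, feeding and resumed breathing effort all change expenditure itself, so they belong in the profile.

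Even weighing does something extra, because it counts retained fluid. If weight is updated, it would have to fall about 13% in the first week to turn 20 into 23. A few percent is more plausible, and a fixed admission weight cannot create a trend. Viewing kcal/day alongside would show any contribution.

I would conclude that expenditure per kilogram rises about 15% by days 5–7 and is about 20% above baseline in the second week among patients still in intensive care. The apparent plateau is less certain and does not describe discharged patients, but a day 1 reading will probably underestimate later expenditure.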